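Disabling something often leaves part of its activity behind, so a control assumed to be zero reads high.

In worms, deleting part of a signalling gene's promoter disrupts behaviour, yet spares a phase of one neuron's calcium response that complete gene loss abolishes. That phase falsely seems independent of the gene. The cause is unknown, though leftover expression is one possibility.

In yeast, mutating two phosphate-gripping residues of the kinase Cdc5 cripples its docking in a test tube. In cells, much still reaches its chromosomal partner, possibly through the intact binding cleft, so docking looks partly dispensable. Both cases trust an "off" established in a different test.

Exercise.

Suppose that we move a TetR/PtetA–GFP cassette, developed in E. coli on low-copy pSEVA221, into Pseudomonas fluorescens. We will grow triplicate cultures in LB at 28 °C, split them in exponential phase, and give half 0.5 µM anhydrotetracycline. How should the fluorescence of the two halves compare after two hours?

Solution. Repression in E. coli corresponds to the worm's behaviour and the test-tube binding: it is evidence from elsewhere. The untreated half, like those mutants, may be far from zero, and similar readings could be mistaken for a cassette that expresses nothing.

The analogy cannot give the size. In an EM42-derived strain of the related P. putida, this cassette can be almost fully on without inducer, for unknown reasons. Other labs' Tet designs do respond in that species, so for P. fluorescens a ratio near one is only a suspicion.

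Test the exact cassette and backbone by cytometry in both hosts, with and without inducer, at zero, one and two hours. Include empty-vector cells and calculate (induced − empty)/(uninduced − empty) from medians. Overlapping bright peaks and a ratio near one mean constitutive expression.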